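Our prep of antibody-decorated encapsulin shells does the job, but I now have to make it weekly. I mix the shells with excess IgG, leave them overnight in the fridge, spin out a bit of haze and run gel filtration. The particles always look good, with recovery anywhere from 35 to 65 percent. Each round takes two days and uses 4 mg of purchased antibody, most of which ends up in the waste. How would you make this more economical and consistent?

I'd find the smallest antibody excess that works and shorten the incubation. The haze is probably shells crosslinked by IgG, and spinning out varying amounts would explain your recovery. Simply cutting the antibody could make that worse, because the excess helps keep shells apart.

1. Locate the loss on your next run by keeping samples of the input, pellet and column fractions for a gel. Shell protein in the pellet or void points to crosslinking. If little is there, suspect sticking to the column, filters or concentrator. Also warm a hazy aliquot to room temperature before spinning, since some multivalent complexes precipitate in the cold and redissolve intact. Yours may not, but if it clears, keep the spin, column and fractions at room temperature, and try recovering shells from the cold pellet in room-temperature buffer.
2. Titrate with about 10 µg of shells per tube, using your current ratio, then a half, a quarter and an eighth as much IgG. Compare haze, soluble shell protein and coating in negative stain, and work a little above the lowest ratio that passes.
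3. Add dilute shells, around 0.1 to 0.2 mg/ml, gradually to the antibody while mixing, so they always meet an excess. Keep the volumes and addition time fixed.
4. Compare 30 to 60 minutes at room temperature with your overnight step. Binding is usually complete by then, whereas aggregates keep growing, so this should become a one-day prep.
5. Collect the free IgG peak, which should be well separated from the shells. Concentrate it on a 30 or 50 kDa filter, measure A280 (about 1.4 for 1 mg/ml) and top up with fresh antibody. Keep it sterile and cold, check that it is still monomeric, and limit reuse to two or three rounds. This may be your biggest saving.

It's also worth testing whether you need to make it weekly. Keep one portion at 4 °C, snap-freeze another in 5 to 10% sucrose, and after two to four weeks bring both to room temperature and compare them with fresh material. If either holds up, make a monthly batch.

If crosslinking persists and you don't need the Fc or bivalency, switch to Fab fragments, which need only a small excess. Otherwise, keep your present ratio and rely on recycling.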